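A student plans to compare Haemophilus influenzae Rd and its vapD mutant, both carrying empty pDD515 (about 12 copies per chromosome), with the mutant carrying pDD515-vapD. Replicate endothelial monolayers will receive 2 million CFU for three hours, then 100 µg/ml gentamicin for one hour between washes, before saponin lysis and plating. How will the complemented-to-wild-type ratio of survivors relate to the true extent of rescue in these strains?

A misleading ratio would require something other than restored VapD function to affect the two strains unequally. Plasmid burden is the first candidate, since twelve copies could slow growth or reduce intracellular survival. However, the wild type and mutant carry the same backbone, so that cost is present in every arm and largely cancels. Only the additional cost of a small insert remains, and its replication burden is negligible beside a severalfold survival difference. Even a shifted wild-type baseline is the appropriate baseline for these strains.

What the empty vector cannot match is expression of the insert. VapD is the toxin of a toxin-antitoxin pair, and extra copies could outstrip chromosomal VapX. Fewer or more intracellular survivors resulting from that dose would still be the real phenotype of the complemented strain. The measurement itself would mislead only if excess toxin impaired colony formation or let extracellular bacteria withstand gentamicin. An hour at 100 µg/ml, combined with washing, leaves a wide margin, and arrest of enough cells to matter would probably show as poor growth while preparing the inoculum. A growth comparison and a cell-free gentamicin kill would check this cheaply.

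Plasmid loss could dilute rescue, but a large fraction of the bacteria would have to lose it. With about twelve copies and only a few generations in four hours, this is unlikely if the starting cultures are kept under selection.

The ratio should therefore track the true recovery in these strains without a substantial bias from plasmid carriage, with a value near one indicating full restoration. Because the mutant retains some survivors, the fraction of the defect rescued is (complemented minus mutant) divided by (wild type minus mutant), using counts normalised to each inoculum. That figure describes multicopy complementation and need not equal the rescue that a single chromosomal copy would give.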